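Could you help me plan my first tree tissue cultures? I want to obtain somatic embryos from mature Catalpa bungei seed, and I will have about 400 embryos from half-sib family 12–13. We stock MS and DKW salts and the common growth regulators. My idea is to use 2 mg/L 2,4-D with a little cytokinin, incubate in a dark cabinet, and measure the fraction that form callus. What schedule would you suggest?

Change the induction medium first. On 2,4-D with little cytokinin, these embryos make only brown callus that dies with continued subculture, so your callus count would be misleading.

Use MS containing 1.5 mg/L benzyladenine (BA), 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel, at pH 5.6–5.8 and 25°C. Start with whole embryos, then culture the emerging cotyledons, hypocotyl and plumule separately. Just over half the explants should give green callus. Record each color at 20 days, and subculture every three weeks.

Sixteen-hour days are your best bet, although the ideal induction lighting is uncertain. If you use the cabinet, keep a few plates lit for comparison before discarding anything pale.

Put compact green callus on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, in the light. Return the pieces that turn yellow-green to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA for up to six weeks. Only three or four explants per hundred are likely to yield embryogenic callus, so plate all 400.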